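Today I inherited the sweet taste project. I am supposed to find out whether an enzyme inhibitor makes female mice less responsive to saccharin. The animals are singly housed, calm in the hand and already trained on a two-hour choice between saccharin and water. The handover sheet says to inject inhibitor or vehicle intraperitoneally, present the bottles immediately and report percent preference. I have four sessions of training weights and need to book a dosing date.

A preference score can fall purely because water intake rises, since it is 100 × saccharin / (saccharin + water). An unfamiliar injection can cause that extra drinking even in calm mice, and I could mistake it for dulled taste. The evidence is thin and concerns males drinking strong sucrose, so I need to see what vehicle does in these females.

I will get uninjected ranges from the four training sessions, after subtracting empty-cage drip. Then I will inject vehicle right before each session, every day until dosing. Every other day would be easier, but the response can keep recurring on that schedule, so I need weekend cover.

I will pencil in a date two weeks away and let water intake on injected days confirm it. My working rule, admittedly unvalidated, is three days in a row with water and preference back in range. Steady saccharin drinking will not count.

Those final days become my baseline, and some mice stay on vehicle. If both groups drink extra water at dosing, I will habituate longer and repeat.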